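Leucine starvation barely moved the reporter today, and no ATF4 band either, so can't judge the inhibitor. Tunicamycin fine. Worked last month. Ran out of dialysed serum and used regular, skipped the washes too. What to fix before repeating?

The fix is to go back to dialysed serum and restore the washes, because the cells almost certainly never ran short of leucine. Regular serum at 10% supplies roughly tens of micromolar, and DMEM contains about 800 µM, so even 5% carryover adds another 40 µM. Together, that can keep GCN2 largely quiet. The tunicamycin response shows the readout works, and today's run says nothing about the inhibitor.

For the repeat, cells should be about 60 to 70% confluent and fed the day before. They need two quick washes in warm PBS or leucine-free medium, with thorough aspiration, followed by leucine-free medium with 10% dialysed serum. Fed controls get the same washes and medium with leucine added back. Any inhibitor used for pretreatment also has to go into the starvation medium.

Before spending more compound, a small pilot is worthwhile, comparing fed, starved and tunicamycin wells at four hours and at last month's time point. A clear ATF4 band and roughly last month's reporter induction are enough to proceed. Lysis should be quick and directly on the plate, since ATF4 is short-lived.

If dialysed serum is still unavailable, regular serum can be dialysed in 10 kDa tubing against cold PBS or saline, with several changes over a day or two, then sterile filtered. A few hours of serum-free starvation also works with a matched leucine-replete control, although serum withdrawal lowers mTORC1 activity and can blunt ATF4. Halofuginone at about 50 to 100 nM activates GCN2 in complete medium, making it a useful stand-in, though it acts through proline tRNA charging.

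If proper starvation still fails, halofuginone also separates the remaining causes. A response points to the starvation medium, so its formulation and supplements need checking. No response points to the cells, making a mycoplasma test and an earlier vial the next steps.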